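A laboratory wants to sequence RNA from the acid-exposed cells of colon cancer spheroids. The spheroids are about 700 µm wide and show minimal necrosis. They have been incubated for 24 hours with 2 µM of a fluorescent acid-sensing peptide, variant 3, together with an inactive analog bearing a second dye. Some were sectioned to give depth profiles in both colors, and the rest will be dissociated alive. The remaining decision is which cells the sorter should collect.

Fluorescence after washing records how much peptide a location has retained over the whole incubation. For this probe, pHLIP, write the background-subtracted intensity at depth d as P(d) = A(d) + S(d), where A is adsorption and S is acid-driven insertion.

A is concentrated in the outer 50 µm. S requires acidity and probably keeps accumulating because inserted molecules stay put. By 24 hours, it dominates deep inside despite restricted supply. Their sum therefore gives a moderate rim, a minimum near 50-100 µm where both terms are small, and a much stronger core.

The non-inserting analog, K-pHLIP, gives a profile K(d) proportional to A(d). Taking S as zero at the rim fixes the scale between dyes, so:

S(d) = P(d) − K(d) × P(rim)/K(rim).

Acid-exposed cells thus have high P and low K. After spectral compensation, collect pHLIP-positive, control-negative cells and compare their RNA with that of pHLIP-negative cells. A gate on P alone would admit rim cells and blur the expression differences. Support is limited to one cell line, so first verify that S rises centrally in the sections.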